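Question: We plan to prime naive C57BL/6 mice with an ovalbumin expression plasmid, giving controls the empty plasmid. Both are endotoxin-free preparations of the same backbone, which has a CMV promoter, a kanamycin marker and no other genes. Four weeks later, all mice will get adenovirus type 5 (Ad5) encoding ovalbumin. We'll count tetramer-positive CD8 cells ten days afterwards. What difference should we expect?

Best answer: Many would worry that bacterial DNA stimulates innate immunity, but your shared backbone keeps that from explaining a gap between groups.

A subtler issue is whether the control injection changes how the next one works. That can happen when animals become immune to a carrier and then receive it again. In mice, empty Ad5 usually blunts antibody and CD8 responses to a later Ad5 vaccine, flattering the prime. Reports are mixed, so anyone giving Ad5 twice should check against a buffer-first group.

Your first injection, however, neither contains nor encodes adenoviral proteins. Both groups meet Ad5 for the first time at week four, with no vector immunity to hold them back.

Expect an ordinary primary response in the controls, and a larger recall response in the other group if the plasmid primes well. Keep the empty plasmid control and compare the groups directly.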